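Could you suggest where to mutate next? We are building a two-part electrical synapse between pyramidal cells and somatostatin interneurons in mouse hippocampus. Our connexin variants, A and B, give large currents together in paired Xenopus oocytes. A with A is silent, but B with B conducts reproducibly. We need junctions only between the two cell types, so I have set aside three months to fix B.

Test B in mammalian cells before changing it. Self-coupling in oocytes can be undetectable in mammalian cells and animals, so you might spend months repairing a usable protein. Nobody knows how often this happens, and B could still fail.

Co-culture HEK293FT populations separately expressing green and far-red fusions. Pair each variant with itself, its partner, Cx36 and Cx43, about six times each. Docking transfers label, so use flow cytometry to find the percentage of transfected single cells carrying both colours. Compare with known incompatible pairs, and confirm that the proteins reach the membrane.

Then dual-patch about ten pairs per condition in Cx43/Cx45 double knockouts, with untransfected pairs as background. Keep B if A–B conducts while A–A and B–B remain at background, with intervals tight enough to exclude a meaningful leak. Mutate only if unwanted coupling persists here.

In mice, compare A on both sides, B on both sides, A–B and untreated animals. If slight interneuron coupling would confound you, record neighbouring cells directly. Docking tests cannot exclude coassembly with their native Cx36.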